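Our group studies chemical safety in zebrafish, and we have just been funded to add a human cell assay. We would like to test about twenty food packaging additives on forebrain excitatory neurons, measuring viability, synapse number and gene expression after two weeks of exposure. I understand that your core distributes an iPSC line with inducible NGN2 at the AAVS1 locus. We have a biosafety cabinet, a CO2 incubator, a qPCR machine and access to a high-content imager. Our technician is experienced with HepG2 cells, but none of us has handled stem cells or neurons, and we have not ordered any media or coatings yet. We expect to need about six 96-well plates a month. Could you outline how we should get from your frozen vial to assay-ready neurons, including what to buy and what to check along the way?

Arrange hands-on training for your technician, then thaw into mTeSR Plus on Matrigel, with 10 µM Y-27632 overnight. Passage with EDTA and bank twenty vials, checking mycoplasma, karyotype and OCT4.

Dissociate with Accutase onto Matrigel with Y-27632 overnight. NGN2 alone specifies forebrain poorly, so pattern for six days with 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2 (one day in E6, then N2B27). Confirm PAX6 and FOXG1, wash, then give 2 µg/mL doxycycline for two days. Freeze large batches now for consistency.

Plate about 15,000 cells per well on poly-L-ornithine and laminin in standard Neurobasal, B27 without vitamin A, GlutaMAX and 10 ng/mL each of BDNF and NT-3. Include doxycycline, Y-27632 and 500 nM RO4929097 until day five, then stop dividing cells with mitomycin C (1 µg/mL, one hour). Switch to Neurobasal Plus/B27 Plus only after a week, since immediate exposure promotes posterior identity. Half-change twice weekly, avoiding edge wells.

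Pilot one plate, dosing from days 14 to 28 with DMSO at 0.1% or less. Check viability (CellTiter-Glo), MAP2, synapsin/PSD95 puncta, and VGLUT2, FOXG1 and TBR1 expression, with low HOXA1. Add astrocytes if synapses are sparse, and store additives in glass, because plastics leach.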